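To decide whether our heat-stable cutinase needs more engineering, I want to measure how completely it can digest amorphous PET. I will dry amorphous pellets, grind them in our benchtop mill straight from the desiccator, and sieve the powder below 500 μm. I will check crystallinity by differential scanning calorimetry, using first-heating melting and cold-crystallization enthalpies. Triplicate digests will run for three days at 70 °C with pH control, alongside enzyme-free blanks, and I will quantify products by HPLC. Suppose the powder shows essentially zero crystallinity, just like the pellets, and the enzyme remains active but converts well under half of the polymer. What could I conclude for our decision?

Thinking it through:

Low conversion would point to the enzyme only if the polymer stayed digestible for all three days. Your activity and pH checks largely exclude a dead enzyme or acidification, and HPLC should account for the products provided you count the soluble esters along with terephthalate.

Particle size could slow things, since digestion works inward from the surface. However, even a 500 μm sphere loses half its mass once about 50 μm has eroded, which takes only 0.7 μm per hour. Smaller grains need less, so size alone is an unlikely explanation for a good cutinase falling so far short.

The powder's history is more troubling. Grinding without cooling heats and shears PET, which can orient chains and seed crystals while adding almost no measurable crystallinity. Your calculation subtracts cold-crystallization enthalpy from melting enthalpy, so it tells you how much crystal is present, but not how readily more will form. Pellets and powder could both read zero even though the powder crystallizes much faster.

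That matters because water lowers PET's glass transition from about 75 °C to around 60 to 65 °C. At 70 °C the wet chains can move, so primed powder could crystallize during the digest into material that cutinases barely attack. You would see an amorphous starting sample, an active enzyme and poor conversion, just as you would with an inadequate enzyme. Blanks analysed only by HPLC would not reveal the change.

You could not yet conclude that the enzyme needs engineering. I am confident of that ambiguity, and regard crystallization during digestion as a substantial risk. Run calorimetry on enzyme-free powder sampled through the incubation, looking for rising crystallinity and a cold-crystallization peak earlier than the pellets show. Also digest the same pellets ground under liquid nitrogen to a matching size. If conversion recovers, the milling was responsible, whereas if it stays low in material that remains amorphous, you have a sound reason to resume engineering.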